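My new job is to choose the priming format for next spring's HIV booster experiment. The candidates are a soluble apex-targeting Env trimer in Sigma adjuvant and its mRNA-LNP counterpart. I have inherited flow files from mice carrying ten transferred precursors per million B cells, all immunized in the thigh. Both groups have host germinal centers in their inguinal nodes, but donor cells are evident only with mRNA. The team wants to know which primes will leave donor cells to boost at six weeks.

I can't eliminate the protein on these files. This formulation may barely prime rare cells from muscle even though the same dose works intraperitoneally. Host germinal centers don't establish that the apex arrived intact. The trimer might lose its structure in muscle, although that is untested. Above all, I need an intraperitoneal protein arm read in the spleen.

1. I will transfer cells, verify the splenic precursor frequency in spare recipients, and immunize 24 hours after transfer.
2. For each protein dose, I will dilute 10 μg of trimer in 100 μL of PBS, add 100 μL of Sigma adjuvant, and mix for at least 25 minutes.
3. The full 200 μL goes intraperitoneally into the lower right abdomen, through a 26–27G needle at about 30°.
4. The mRNA mice get 10 μg in 100 μL total in the thigh muscles, within our approved volumes. A third group gets intramuscular protein as a route control.
5. I will take spleens from intraperitoneal mice and inguinal nodes from the rest. Day 8 checks early protein priming, day 13 compares formats, and day 42 shows what persists at boosting time.
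6. I will express donor cells as a percentage of germinal center B cells, checking that they bind the antigen probe but not its epitope knockout.
7. Before believing any negative, I want epitope-specific serum IgG measurements and an intraperitoneal positive control at about 100 precursors per million.

The mRNA could still win. With lower-affinity precursors, protein responses can be roughly a tenth as large, and at one precursor per million I should expect them to be weak and brief. My recommendation will rank whole regimens, since route, tissue, effective dose and membrane anchoring all differ. Support for the route effect is narrow, so our own two protein arms must confirm it, and I won't extrapolate to primates.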